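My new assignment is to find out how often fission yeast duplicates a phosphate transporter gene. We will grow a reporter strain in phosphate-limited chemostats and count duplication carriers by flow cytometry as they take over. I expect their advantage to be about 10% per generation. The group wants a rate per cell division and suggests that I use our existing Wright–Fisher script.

That 10% worries me. On simulated chemostat sweeps this fast, Wright–Fisher returns the right s with a rate three to five times too large, perhaps compensating for its simplified timing of growth. A handsome fit would not warn me.

So I need the vessel in the model, with ancestors, duplication carriers and other beneficial mutants. Each grows at g = rS/(S + k), where r is its maximum rate, S is phosphate and k is the half-saturation constant. Its density obeys dx/dt = x(g − D) at dilution rate D. Phosphate obeys dS/dt = D(S₀ − S) − Σxg/Y, for feed S₀ and yield Y. I will draw Poisson divisions, washouts and mutations in short steps, taking s = ln(2) × (r_carrier/r_ancestor − 1).

Our vessels might give a different error, so I will also run the old script on about five simulations with our settings and known rates, noting its overshoot and interval coverage. The number I hand over will come from fitting the chemostat simulator by neural posterior estimation.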